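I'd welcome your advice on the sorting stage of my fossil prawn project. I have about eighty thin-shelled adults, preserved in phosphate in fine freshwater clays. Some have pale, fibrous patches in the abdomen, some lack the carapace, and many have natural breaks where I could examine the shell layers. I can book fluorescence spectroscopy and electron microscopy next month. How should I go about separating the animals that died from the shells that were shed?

In thin-shelled fossil prawns, a shed shell can show the same endocuticle lamination as a carcass, fine inner laminae included. Sorting your breaks by the lobster rule, in which lamination means a carcass, could therefore exaggerate deaths. The evidence is limited to phosphatised adults of one freshwater species, so hold lamination-only specimens as indeterminate until you have checked yours.

I suggest this order of work, which is usable but has no established accuracy.

First, establish whether muscle routinely survives in these clays. Only then can its absence suggest shedding.

Second, inspect all eighty for muscle under white light and 365 nm ultraviolet. Your fibrous patches are candidates, but a glow won't settle it, because cuticle glows too.

Third, collect emission spectra from areas of about 1 mm², exciting at 365 nm with a 410 nm long-pass filter ahead of the detector. Scale each to its own maximum and set it against known muscle and cuticle from the deposit. Look for the extra broad band that phosphatised muscle can give at 500–700 nm.

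Fourth, review the missing carapaces. They favour moulting only where the remaining body is articulated and the clay indicates quiet water and fast covering. An exposed carcass can also lose its carapace, and a moult can retain it.

Fifth, call specimens with body muscle carcasses and those with only cuticle probable moults, remembering that muscle may have decayed or never mineralised. Set unclear ones aside.

Book the electron microscope if a conclusion will hinge on lamination. Choose three to five muscle-bearing carcasses and as many clear moults of similar size from the same beds, image existing breaks at corresponding positions, and score coded images for inner laminae. If moults alone consistently lack them, keep the feature as support and verify it on flat sections or more material. If moults have them, carcasses also lack them, or you cannot form the groups independently, leave lamination out of the sorting.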